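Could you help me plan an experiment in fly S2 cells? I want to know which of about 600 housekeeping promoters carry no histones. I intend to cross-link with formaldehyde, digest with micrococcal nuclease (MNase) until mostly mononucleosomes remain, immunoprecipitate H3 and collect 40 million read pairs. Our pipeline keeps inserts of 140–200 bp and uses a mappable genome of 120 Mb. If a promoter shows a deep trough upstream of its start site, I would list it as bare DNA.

An MNase profile records only DNA that survives digestion and passes your size filter. In cross-linked S2 cells, many promoters with troughs yield short, histone-associated fragments after light digestion. Heavy digestion weakens that signal, your filter excludes it, and pooling all sizes swamps it. Change the plan as follows.

1. Add a very light digest, with at least tenfold less MNase than your heavy one. Two concentrations suffice, and relative scores need no spike-ins.

2. Immunoprecipitate H3 from both, since this ties the fragments to histones. Retain short inserts during library preparation.

3. Sequence deeper. Fragments per nucleosome equals fragment count × 170 / mappable genome size, so your plan gives about 57. Aim well above 240 overall (170 million fragments) and 1.3 for light-digest short fragments (about 0.9 million). Even those depths lose half or more of callable positions.

4. Split each digest into fragments under 140 bp and those of 140–200 bp, confirming that the boundary sits just below your nucleosome peak. Normalize each class to its own total as counts per million (CPM), and plot both around start sites. Look for a light-digest short-fragment peak inside the trough that fades with heavier digestion.

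5. If it appears, call positions from the light-digest short fragments. Keep those with at least five fragments and either no overlapping ordinary nucleosome or a fourfold normalized excess over nucleosome-sized signal.

6. Regress log2(CPM + pseudocount) on log2(MNase concentration) for each site. Correct the slopes for GC content by LOESS (span 0.1) and rank the most negative first. Plot slope against rank, each scaled to span 1, and keep sites until the smoothed gradient drops below 1.

If ample depth reveals no peak, keep your usual analysis. Otherwise, take promoters with peaks off the bare list and report them as carrying histone-associated DNA.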